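When a signal is weak, what has actually changed? After vaccination against a self antigen, receptor-binding probes can miss tumor T cells that still respond in a cytokine test. Their receptors are probably too sparse or weak to hold the probe.

Isolating neutrophils makes them shed the enzyme by which some blood analysers identify them. Their reported number falls, although a stained slide shows they are still there. Both readouts mix up loss of a label with the quantity being sought.

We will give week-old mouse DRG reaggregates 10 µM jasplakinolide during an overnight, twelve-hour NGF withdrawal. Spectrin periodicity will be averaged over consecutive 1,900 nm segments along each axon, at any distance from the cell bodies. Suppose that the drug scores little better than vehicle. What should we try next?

This average also assumes that the label stays put. When it doesn't, absence gets read as something else. An empty segment, like a pale neutrophil, is misfiled, here as disordered, and could conceal real preservation nearby. Discarding it would exaggerate protection instead.

Jasplakinolide at this dose keeps most regions periodic but strips spectrin from some, for reasons unknown. Withdrawal alone lowers order and leaves coverage intact. Separate these outcomes before changing the dose:

1. Add drug-only and vehicle controls with NGF.
2. Choose unbundled axons by βIII-tubulin, from about 3 mm out to 40 µm before the tip. Healthy proximal axons also appear poorly periodic.
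3. Measure the fraction of tubulin length carrying spectrin.
4. Calculate periodicity with and without empty segments, and report both alongside coverage.
5. If you then try 1 µM, repeat both measurements, since that dose isn't known to avoid gaps.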